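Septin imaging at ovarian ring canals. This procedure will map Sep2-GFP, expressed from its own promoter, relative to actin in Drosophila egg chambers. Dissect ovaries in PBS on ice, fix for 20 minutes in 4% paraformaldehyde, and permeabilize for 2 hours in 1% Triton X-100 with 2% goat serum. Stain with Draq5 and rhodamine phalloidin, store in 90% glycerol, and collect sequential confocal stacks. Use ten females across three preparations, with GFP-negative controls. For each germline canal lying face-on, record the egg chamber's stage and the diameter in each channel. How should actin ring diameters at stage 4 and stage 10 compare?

I'm thinking first about what happens to germline ring canals between these stages. They begin as arrested cleavage furrows, acquire an actin-rich inner rim and widen as the egg chamber grows. By stage 10 they are near their full size, ready for the nurse cells to empty into the oocyte.

Could fixation distort that comparison? Paraformaldehyde and glycerol can alter dimensions somewhat, and a long Triton treatment could extract poorly fixed septin. But I'm reading the diameter from phalloidin on a dense, cross-linked actin structure that formaldehyde preserves well. I'd roughly allow 10 to 20% distortion, mostly in the same direction at both stages. To erase the expected difference, the older rings would have to shrink by half or more while the younger ones stayed unchanged, which isn't plausible. Any redistribution of Sep2-GFP would affect the green pattern without changing this measurement.

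I also wonder whether the early rings are too small to measure. At a few micrometres across, they are around ten times the lateral resolution of a confocal, and choosing face-on canals avoids relying on its poorer axial resolution.

I therefore expect stage 10 actin rings to be clearly larger, by about two- to threefold. As rough outer diameters, I'd anticipate 2 to 4 µm at stage 4 and 7 to 10 µm at stage 10. Canals will vary within each chamber, with those from the earliest divisions tending to be largest, but the procedure should show the stage difference easily.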